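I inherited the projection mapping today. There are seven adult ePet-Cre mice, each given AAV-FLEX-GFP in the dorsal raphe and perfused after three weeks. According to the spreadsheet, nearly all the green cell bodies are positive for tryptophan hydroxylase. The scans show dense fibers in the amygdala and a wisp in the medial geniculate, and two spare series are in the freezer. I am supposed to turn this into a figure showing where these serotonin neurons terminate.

Those cell counts cannot vouch for any particular axon. Even FLEX can express without Cre, and a few non-serotonergic neurons could supply that entire wisp. I should allow for roughly 1–10% stray ascending axons, although that range mostly reflects lox-stop-lox vectors, so I need to check ours.

I'll stain every target for GFP, serotonin transporter and serotonin together. A field enters my figure only if either marker follows the green fibers through successive confocal planes. Fibers with GFP alone get listed as unconfirmed, since real serotonin axons sometimes stain faintly.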